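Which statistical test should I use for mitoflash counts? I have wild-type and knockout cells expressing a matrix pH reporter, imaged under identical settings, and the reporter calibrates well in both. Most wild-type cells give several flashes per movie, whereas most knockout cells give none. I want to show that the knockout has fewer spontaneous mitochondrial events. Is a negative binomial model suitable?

No test on those counts can distinguish fewer events from events your reporter misses. The underlying event is a short depolarization, and the flash is its pH response:

Flash frequency = depolarization frequency × fraction of depolarizations that flash.

A knockout can push that fraction close to zero with the frequency untouched, however good your calibration is.

Reimage with TMRM and your reporter simultaneously, at 1 Hz or faster. Call events from sharp, reversible TMRM decreases beyond baseline noise, one per synchronous region. Using TMRM just to confirm flashes would miss the silent events again. Next, inspect the pH trace for a rise beginning within roughly a frame of each event, without requiring matching recovery.

Calculate both terms per cell and test them separately, using around 60–200 depolarizations per genotype from three or more experiments. Eventless cells have zero frequency and an undefined fraction.

Labs have not all found the same thing, so verify that roughly 90% of untreated wild-type events flash, and that both lines are healthy and load TMRM adequately.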